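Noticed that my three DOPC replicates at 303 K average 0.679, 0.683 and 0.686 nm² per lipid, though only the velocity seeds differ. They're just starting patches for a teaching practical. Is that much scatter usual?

Yes, that is normal. Your replicates average 0.683 nm² with a standard deviation of about 0.004 nm², or 0.5%. Different seeds send the trajectories along different paths, and the area of a small patch fluctuates slowly enough that finite averages rarely match exactly. The mean also sits within the experimental range for DOPC near 303 K, roughly 0.67 to 0.72 nm².

All three are fine as starting patches, so hand out the final frame of any of them with its topology and run settings. Keep the three averages for the practical, as they show students how much their own results can differ by chance, and tell them to expect more scatter from shorter runs.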